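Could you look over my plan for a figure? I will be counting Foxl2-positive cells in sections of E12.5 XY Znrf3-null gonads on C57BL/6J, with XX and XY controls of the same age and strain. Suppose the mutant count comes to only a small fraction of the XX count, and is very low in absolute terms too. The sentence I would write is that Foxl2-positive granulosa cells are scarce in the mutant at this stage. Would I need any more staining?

Quoting your count as the exact granulosa number could overstate it. Supporting-like cells multiply in number and express extra Foxl2 in this mutant, so anyone needing that number should check the counted cells for Pax8.

Your sentence, however, claims scarcity. Supporting-like cells can only add to your count, so if the total is low, Foxl2-positive granulosa cells are at least that scarce. Score mutants and controls with the same threshold, and present the marker-defined count as an upper limit. If it is as low as you suppose, write your sentence without further staining.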